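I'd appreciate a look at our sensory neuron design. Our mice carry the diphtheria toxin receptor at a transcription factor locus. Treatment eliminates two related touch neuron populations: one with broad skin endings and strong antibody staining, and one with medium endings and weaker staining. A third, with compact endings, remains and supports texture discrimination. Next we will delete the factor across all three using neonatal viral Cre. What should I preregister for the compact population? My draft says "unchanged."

Ending size falls in step with staining, so your compact cells may sit at the bottom of an expression gradient. They could carry too little receptor to be killed while still needing the factor.

Quantify their mRNA in situ against background and knockout tissue. If they express it, preregister even smaller endings, alongside shrinkage in the other populations, and poorer but surviving texture discrimination. Test progressively finer texture differences, because an easy task could hide that loss. Keep "unchanged" if sensitive assays find nothing. Support comes from a single retinal factor, so pilot the magnitude.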